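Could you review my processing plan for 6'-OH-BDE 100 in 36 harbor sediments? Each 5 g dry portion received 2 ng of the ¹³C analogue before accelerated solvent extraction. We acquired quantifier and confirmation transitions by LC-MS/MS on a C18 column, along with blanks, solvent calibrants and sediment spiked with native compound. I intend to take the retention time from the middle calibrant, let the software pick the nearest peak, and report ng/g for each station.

The detail that matters is that this particular congener went through accelerated solvent extraction. Both native and labeled 6'-OH-BDE 100 turn into an unidentified OH-pentaBDE, probably by rearrangement, and the extraction promotes the change. The product appears just ahead of the parent in the same transitions. Your plan would discard it, cutting signal and apparent recovery by roughly the fraction converted and possibly making contaminated stations look clean. The label compensates only if it converts equally and enough parent survives to measure.

1. Overlay a calibrant and an extracted sediment spike. Find the product in both channels, measure its offset from the parent, and estimate the fraction converted, for which there is no established value.
2. Widen the window to hold both peaks and any drift. Sediment shifts retention, so use each injection's labeled trace to find the pair.
3. Accept native peaks only when they coelute with a labeled partner and show the confirmation transition. Inspect the product position even if the parent is missing. Leave out other peaks, since other OH-pentaBDEs share these transitions.
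4. Make the essential change in every calibrant, blank and sample: R = (native parent area + native product area)/(labeled parent area + labeled product area).
5. Fit the calibrants to R = a × (native/labeled concentration ratio) + b. With your amounts, C (ng/g) = [(R − b)/a] × 2/5.
6. Compare the product's share of the total area between channels. Disagreement suggests unequal conversion, an impure standard or a coeluting isomer. Flag stations where only the product is detected.
7. Calculate label and native spike recoveries from summed areas, and report them with the concentrations.

Adding the areas assumes that the two compounds respond similarly, which has not been verified. Even after label correction, sediment values may be nearly twofold low, and your native spikes are the check on that.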